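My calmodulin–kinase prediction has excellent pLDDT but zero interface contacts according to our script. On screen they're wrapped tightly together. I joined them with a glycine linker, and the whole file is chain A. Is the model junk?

Probably not. Your script almost certainly looks for contacts between different chains, and with everything labelled chain A it has none to find.

Use your input sequence to identify the residue ranges, delete the linker from a copy of the file, and assign one protein to chain B. In ChimeraX, select that protein's residues and run changechains sel B, then save and rerun the script. If you still get zero, check that it expects those chain names and residue numbers, uses a sensible cutoff (4 to 5 Å between heavy atoms), and finds contacts in a solved calmodulin complex.

High pLDDT mainly supports the local folds, so check the interface separately:

- Look for low PAE between calmodulin and the segment it grips, ideally below about 5 Å, and the same pose across all five models.
- Confirm that this segment is the known or likely calmodulin-binding region, usually a basic amphipathic helix with bulky hydrophobic anchors in calmodulin's methionine-rich pockets.
- Make sure the linker is slack, since a taut one can force the pose.

If any of these looks doubtful, rerun as separate chains in AlphaFold-Multimer, or in AlphaFold 3 with four calcium ions. AlphaFold2 often builds the calcium-bound conformation even though it includes no ions, so their absence from your file is no cause for concern.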